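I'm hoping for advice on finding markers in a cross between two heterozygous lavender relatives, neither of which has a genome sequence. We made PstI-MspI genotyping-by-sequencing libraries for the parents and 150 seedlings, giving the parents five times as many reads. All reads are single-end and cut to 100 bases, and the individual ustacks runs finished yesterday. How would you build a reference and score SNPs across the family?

Two choices matter most here: how you merge individuals, and whether alleles end up sharing one reference tag. Merging with cstacks may silently cost you most shared tags, and heavily sequenced libraries like your parents' are particularly exposed.

Instead, gather everyone's consensus sequences into a single FASTQ, assigning identical high qualities and unique headers that record the individual. Feed that back into ustacks with `-m 1 -M 2 -N 4`, as each sequence now needs no further depth to count. Select clusters seen in at least 76 of your 152 individuals.

Next, use all-against-all blastn to group tags that are 98% identical or more, and choose one from each group. Without this, a heterozygous parent can appear homozygous at two separate tags, and you lose a segregating marker. Only then run Bowtie 2 and GATK, accepting genotypes backed by about eight reads or more.

Experience with this route covers only a few plants, so build a cstacks catalog with similar settings and verify that almost all its shared tags appear in yours.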